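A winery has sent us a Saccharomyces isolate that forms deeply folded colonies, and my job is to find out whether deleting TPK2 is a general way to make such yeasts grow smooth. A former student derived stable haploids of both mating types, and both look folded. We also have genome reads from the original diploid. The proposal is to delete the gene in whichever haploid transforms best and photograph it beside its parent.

I must choose the parent by verified genotype, which means sequencing RIM15 in both haploids before transforming either. I'll also search the diploid's reads for premature stops and frameshifts, since heterozygous sites show where its offspring may differ.

My reason comes from Σ1278b. MLY40α has a RIM15 stop allele, 1216G>T, that its supposedly congenic partner MLY41a lacks. It looks almost normal, yet deleting TPK2 or MGA1 there removes much of the colony structure, while the same deletions do little with intact RIM15. A photograph beside the parent cannot expose that dependence.

I'll therefore use a haploid with intact RIM15, repairing and resequencing it if necessary. Knockouts and parent will grow together on yeast extract and peptone agar with 0.5% glucose for blind scoring on day six. Ploidy and mating type will match, since in that laboratory lineage MATα independently reduces complexity a little.

I have no evidence that this wine yeast shares either effect. If its two haploids respond differently to the deletion, I'll cross them and compare segregants within each mating type before promising anything general.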